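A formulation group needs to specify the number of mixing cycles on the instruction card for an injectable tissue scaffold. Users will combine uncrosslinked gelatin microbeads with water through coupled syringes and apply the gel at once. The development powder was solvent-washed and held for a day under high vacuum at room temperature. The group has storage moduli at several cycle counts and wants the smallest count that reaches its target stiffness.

Reading the count off this curve would probably overstate what the beads need. Shear bonds hydrated surfaces, so, as a rough model, total cycles = bonding cycles + cycle rate × hydration delay. High vacuum lengthens that delay even without heat.

To shrink the last term, air-dry fresh beads for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity, then remeasure the curve. Alternatively, let hydration finish before counting begins. If production keeps vacuum drying, remeasure after a 60-minute rest in water and put that rest on the card.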